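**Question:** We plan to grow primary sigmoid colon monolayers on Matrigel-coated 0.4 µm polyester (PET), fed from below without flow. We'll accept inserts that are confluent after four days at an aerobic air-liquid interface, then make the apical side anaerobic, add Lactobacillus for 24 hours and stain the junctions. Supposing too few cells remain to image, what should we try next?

**Best answer:** Your quality check comes before the hard part of the experiment. A weakness that matters only under load will pass any inspection made at rest. Steroid-treated zebrafish larvae, for instance, can show normal muscle until warming makes them swim, probably because idle fibres are hardly pulled.

Your load is oxygen withdrawal plus bacteria, and the overlooked weakness is the support. On that membrane, healthy-looking sheets can lose most of their cells within a day of anaerobic coculture, even with probiotics, so you could wrongly blame the strain.

Change to 8 µm PET with a thin collagen I film, since large pores alone prevent confluence. Anchor it by treating the membrane with plasma, aminosilane and glutaraldehyde. Gel 200 µL of neutralised 1 mg/mL collagen in a 12 mm mould, dry at 40 °C for at least five hours, rinse, and coat with 1% Matrigel. The evidence is limited, so take both supports through the whole exposure with your donor.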